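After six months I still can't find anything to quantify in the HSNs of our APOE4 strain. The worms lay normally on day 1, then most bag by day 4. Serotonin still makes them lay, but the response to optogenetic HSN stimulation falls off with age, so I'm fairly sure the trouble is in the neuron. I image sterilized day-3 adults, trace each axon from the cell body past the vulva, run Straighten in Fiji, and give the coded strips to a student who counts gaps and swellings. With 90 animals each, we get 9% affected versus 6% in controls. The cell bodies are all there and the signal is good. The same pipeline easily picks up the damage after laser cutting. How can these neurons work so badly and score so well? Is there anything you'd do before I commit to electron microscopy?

Your pipeline may be erasing the phenotype. With APOE4, unbroken HSN axons can become misshapen with age. Straighten removes bends and kinks, and narrow strips lose branches, while laser-cut gaps survive. Before electron microscopy, I would try these in order:

1. Rescore the original stacks blind between soma and vulva. Normal axons run ventrally, either directly or after an anterior stretch and one right-angle turn. Count extra turns, 45° stretches, hooks and, separately, branches. Measure path length and its ratio to end-to-end distance from your saved traces, allowing for body curvature.
2. Add L4s and day-1 adults to check for a developmental defect. Keep sterilizing both strains, since internal larvae may distort HSN. FUdR can alter neuronal aging, so check that shape tracks bagging in fertile siblings.
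3. Measure vulval synapses with an HSN-expressed RAB-3 or SNB-1 marker, since cytoplasmic GFP misses synapse loss.

If all three are normal, image HSN and vulval muscle calcium during stimulation to separate poor excitability from failed release. Neurons can fail while looking intact.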